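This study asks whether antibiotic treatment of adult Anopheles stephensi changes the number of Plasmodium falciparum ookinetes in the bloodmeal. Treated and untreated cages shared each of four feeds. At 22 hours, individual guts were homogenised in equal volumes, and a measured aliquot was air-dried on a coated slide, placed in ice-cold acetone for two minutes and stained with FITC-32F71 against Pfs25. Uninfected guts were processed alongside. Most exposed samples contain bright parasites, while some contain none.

Count every coded spot completely and retain the zeros as valid observations. Blank preparations are suspect when 32F71 follows paraformaldehyde fixation, which apparently prevents it from recognising ookinetes. These slides were fixed in acetone, which preserves binding, and the question requires no positional information. The counts will therefore be analysed as usual, without restaining or sectioning.

A reader unaware of treatment will score fluorescent bodies with mature ookinete morphology, recording round and retort forms separately. Uninfected spots will define background. Spots will be excluded only for physical damage, before the codes are broken.

Ookinetes per gut will be estimated as the spot count multiplied by homogenate volume divided by aliquot volume. A zero will mean that none were found in the aliquot, as expected with light or absent infection.

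Raw counts will enter a negative binomial model with treatment and feed as fixed effects and cage as a random effect. We will report the treated-to-untreated ratio of means with its 95% confidence interval, and plot each feed separately. Conclusions will concern bloodmeal abundance only.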